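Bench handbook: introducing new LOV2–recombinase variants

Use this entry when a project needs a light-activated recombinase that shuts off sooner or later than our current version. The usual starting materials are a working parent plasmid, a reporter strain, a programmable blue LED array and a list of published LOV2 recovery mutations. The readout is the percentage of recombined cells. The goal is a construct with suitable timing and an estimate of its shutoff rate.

1. Clone several candidates, and expect increased dark activity from both fast and slow mutations. They often harm the switch as well as changing its timing, so a single chosen mutant may leave you with nothing usable.

2. Test every candidate next to the parent, with and without illumination, before any kinetic work. Match growth times, because excision is permanent and background builds throughout culture. Discard leaky and unresponsive variants. This is the most important step.

3. Hold temperature constant, since warming can raise recombination severalfold. Measure the conversion ceiling under prolonged light, because plasmid loss can leave some cells unconvertible. Record the dark fraction separately from induction, which is (light − dark)/(ceiling − dark).

4. Apply pulse periods of 10 and 60 seconds at 10–50% illumination. Low output alone could mean a weakened enzyme. A faster switch lags when gaps are long and catches up when they are short.

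5. Fit deactivation in the fusion, because it may shift far less than in isolated LOV2. Describe the active fraction p by dp/dt = kon(1 − p) − koff·p. Here kon is proportional to intensity, at about one per second in bright light. Assuming saturated DNA sites, set the recombination rate R to R0 times the binomial probability that at least x of four subunits are active. Predicted induction is 1 − exp(−∫R dt). Fit koff and R0 for each variant. The model has no dark activity, so do not use it unchanged on leaky constructs.

6. Repeat the fit for x from one to four, and confirm that your conclusions hold and that the parent deactivates in tens of seconds. Report mutant-to-parent koff ratios, since absolute values depend heavily on x.

The expectation of leak rests on little evidence, and results differ among labs. Only step 2 will tell you whether your construct leaks, and by how much.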